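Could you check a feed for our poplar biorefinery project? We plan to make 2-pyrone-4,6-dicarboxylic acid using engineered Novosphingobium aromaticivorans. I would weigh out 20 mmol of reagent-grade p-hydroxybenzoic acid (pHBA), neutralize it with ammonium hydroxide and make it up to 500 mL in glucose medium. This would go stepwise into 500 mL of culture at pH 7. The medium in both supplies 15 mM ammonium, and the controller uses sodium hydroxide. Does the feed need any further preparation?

Every acid neutralized with ammonia brings ammonium into a feed, whether or not it is the substrate. That matters when alkaline poplar liquor is extracted at pH 2 and evaporated to an oil. Once neutralized, such oil can hold about four ammonium ions per pHBA, likely because other acids come along, and it can convert poorly when concentrated.

You are weighing out pure pHBA, so there are no co-extracted acids or other extract organics. The usual figure of about one ammonium per pHBA applies.

Expect to use about 20 mmol of ammonium hydroxide in reaching pH 7. Your feed will contain 40 mM pHBA and about 55 mM ammonium, counting the medium. After the last addition, the full liter will have received about 35 mM ammonium, and your controller adds none. That is well below the rough warning level of 100 mM for this organism.

Keep the stepwise additions, with reactor pHBA below about 20 mM, because large single doses of even pure substrate can convert incompletely. Neutralize directly and run it as planned.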